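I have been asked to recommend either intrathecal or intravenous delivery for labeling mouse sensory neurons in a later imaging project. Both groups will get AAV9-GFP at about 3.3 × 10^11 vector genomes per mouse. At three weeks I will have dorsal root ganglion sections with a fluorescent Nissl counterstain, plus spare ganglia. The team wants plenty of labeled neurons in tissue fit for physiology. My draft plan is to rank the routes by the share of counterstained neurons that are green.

A Nissl-based percentage describes only the neurons that are still present and still stain. In mouse sensory ganglia after high-dose intrathecal AAV9-GFP, some intensely GFP-positive neurons don't stain, and some neurons are replaced by nodules of satellite glia. My ranking could therefore understate intrathecal labeling while saying nothing about its cost to the tissue.

The same dose given intravenously transduces far fewer sensory neurons and produces negligible lesions. I should expect a trade between coverage and damage, and I need to measure each.

First, I'll outline neurons on Nissl in both groups and calculate a/b, where a is the number of green outlines and b is the number of all outlines.

Second, I'll photograph the highest-expressing ganglia with GFP unsaturated, so nuclei remain visible. Outside the outlines I'll count c, the GFP-positive, Nissl-negative neurons showing a nucleus, and calculate (a + c)/(b + c).

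Third, I'll ask whether the difference affects my recommendation. It may well be too small, especially if intrathecal coverage already exceeds 90%, and in that case I'll keep a/b. If it does matter, I'll try the same search on all samples from both routes and tabulate the two values together. The adjusted one is unvalidated and could be too generous, since I would be recovering green cells only.

Fourth, I'll assess damage, which is the step most likely to sway this choice. Missing neurons are beyond the reach of any fluorescence channel. Someone unaware of the route will score hematoxylin and eosin sections from the spare ganglia for mononuclear infiltrates and nodules replacing neurons. For a group with lesions, I'll label transduction as a percentage of the neurons that survive.

Finally, I'll put coverage and lesion scores side by side. If intravenous delivery labels enough cells for the project, I'll choose it. If we need intrathecal coverage, I'll recommend that route only if the team can accept the damage we measure.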